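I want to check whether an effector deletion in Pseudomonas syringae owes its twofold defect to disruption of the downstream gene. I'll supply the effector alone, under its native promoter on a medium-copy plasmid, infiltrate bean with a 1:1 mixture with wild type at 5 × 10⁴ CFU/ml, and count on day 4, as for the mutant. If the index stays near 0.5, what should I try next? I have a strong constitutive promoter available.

Before changing anything, consider that your test inherits its waiting time from another measurement. An inherited wait can expire while a perfectly good response is still on its way. Physiologists meet this when a channel blocker, timed for thin slices of nervous tissue, seems ineffective in thick ones, probably in part because it is still soaking in.

Here the wait comes from the mutant, and the response that may outlast it is rescue. You would underrate the construct and wrongly implicate the downstream gene. Limited evidence in bean shows that a plasmid giving no rescue on day 4, and at most some on day 7, can appear fully effective on day 14. Altered expression is one possible reason.

So try the same construct for longer, particularly as strong expression can impair even wild type. Inoculate enough plants for days 4, 7 and 14, making day 14 primary. Sample the mutant and an empty-vector control alongside, and check plasmid retention. If the mutant is still attenuated then and rescue remains absent, test the construct's cost in wild type and move to a single chromosomal copy.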